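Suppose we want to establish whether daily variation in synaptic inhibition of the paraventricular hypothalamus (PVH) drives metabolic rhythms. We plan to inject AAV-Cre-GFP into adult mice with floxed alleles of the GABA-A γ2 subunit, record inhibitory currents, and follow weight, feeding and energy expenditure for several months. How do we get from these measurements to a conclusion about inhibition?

Begin with what produces each measurement.

1. The output of a nucleus depends on how many neurons it contains and how each behaves. A metabolic phenotype can reflect a change in either.

2. A patch recording reports only on a living cell. Smaller inhibitory currents and depolarization therefore say nothing about neuron number.

3. Adult γ2 deletion in the mouse PVH changes both quantities. Inhibition is reduced at four weeks, cleaved caspase-3 is abundant at eight, and tissue loss is visible at twelve. Excitotoxicity is a likely but unproven cause. The onset of death is unsettled, so measuring early does not guarantee an intact nucleus.

4. The phenotype cannot separate the two changes, because obesity and flattened metabolic rhythms also occur without detectable apoptosis. Deletion thus shows that the PVH matters, but cannot show that rhythmic inhibition does.

5. We consequently need to remove the rhythm while keeping γ2. Combine the floxed alleles with a Cre-activated, constitutive Rosa26 γ2 copy, and inject AAV-Cre-GFP at 8–10 weeks of age. This flattens day–night differences in inhibitory currents, feeding and energy expenditure, with no cleaved caspase-3 at 14–15 weeks after injection. Do it in adults, since developmental replacement with Sim1-Cre changes neither weight nor metabolic rhythms.

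6. Replacement could alter the amount of γ2 as well as its timing. Measure the protein at zeitgeber times 0, 6, 12 and 18, and confirm that it is constant and near native levels.

7. Caspase staining catches cells that are dying now, whereas counts reveal accumulated loss. Therefore stain for cleaved caspase-3 and count NeuN- or Nissl-stained neurons against injected controls, both when measuring physiology and at the endpoint.

The decision follows from these steps. Attribute the phenotype to signaling when counts are normal and caspase-3 is not raised, and to the lost rhythm when the protein check also passes.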